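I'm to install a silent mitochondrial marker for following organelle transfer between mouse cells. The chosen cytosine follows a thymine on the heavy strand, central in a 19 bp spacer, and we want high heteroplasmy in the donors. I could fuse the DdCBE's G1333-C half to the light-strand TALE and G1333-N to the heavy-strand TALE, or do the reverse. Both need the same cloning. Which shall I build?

These designs contain identical parts in exchanged positions. That needn't make them equivalent, because an enzyme completed between two binding proteins probably points differently when its halves trade places. Here that affects which DNA strand gets edited, and the wrong choice could leave the donors weakly marked and transfer undercounted.

I can't deduce the direction, but the known rule for central cytosines is that G1333-C belongs on the TALE recognising the opposite strand. I'll take the first design, with G1333-C on the light-strand TALE, and confirm it against the reciprocal after a week in sorted cells. The donors should be otherwise normal, so if mitochondrial sequencing shows excess off-target editing, I'll cut expression with a 3′ ribozyme, T2A linkage or both, then check that enough marker is still installed.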